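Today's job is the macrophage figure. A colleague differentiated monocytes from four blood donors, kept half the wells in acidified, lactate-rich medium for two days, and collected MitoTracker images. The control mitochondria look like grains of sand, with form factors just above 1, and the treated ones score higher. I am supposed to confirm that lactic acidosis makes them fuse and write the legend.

I cannot call this fusion yet. Round grains sit at the floor of perimeter²/(4π × area), so budding during fission would lift the score too. I need size to tell me the direction. I will get electron micrographs from the same culture day, measure the longest span of 100–150 mitochondria per condition, and compare distributions and donor means. Smaller profiles would point to fragmentation, while longer ones with unbroken tubules would point to elongation. Budding remains an inference unless we film it. Meanwhile, my legend will say "less circular."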